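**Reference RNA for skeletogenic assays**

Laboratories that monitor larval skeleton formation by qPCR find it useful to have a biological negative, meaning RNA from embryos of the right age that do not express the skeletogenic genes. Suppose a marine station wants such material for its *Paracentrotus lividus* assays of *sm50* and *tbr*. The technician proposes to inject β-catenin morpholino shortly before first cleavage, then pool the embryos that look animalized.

Make this material by injecting unfertilized eggs. Both genes require β-catenin, but approximately 20 minutes of translation following fertilization suffices to activate them, and morpholinos cannot eliminate protein already present. The proposed pool would probably contain nearly normal amounts of both transcripts. Selecting by appearance would not help, as either schedule yields animalized embryos.

Fertilize after injection, harvest at about 15 hours, and verify loss of both transcripts against untreated siblings before pooling. Check every batch, since the timing is inferred from a small amount of photorelease evidence.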